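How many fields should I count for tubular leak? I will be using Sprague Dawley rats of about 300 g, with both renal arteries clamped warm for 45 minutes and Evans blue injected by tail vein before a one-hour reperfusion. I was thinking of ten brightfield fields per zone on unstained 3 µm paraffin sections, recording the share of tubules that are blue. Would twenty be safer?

Ten or twenty, you will find hardly any blue tubules. With this injury the kidney goes dark blue right through, but the dye that leaked does not show in thin fixed sections under brightfield. You would report almost no leak in tissue where albumin is widespread.

The practical default is to stain for albumin itself. That works in this model, though it has not been proven better on matched sections. After quenching endogenous peroxidase, try rabbit monoclonal anti-albumin diluted 1:1000 in 10% goat serum, overnight at 4 °C. The next day, use a 1:400 peroxidase secondary for 50 minutes, develop in diaminobenzidine (DAB) for five, and counterstain in hematoxylin for one. Put injured tissue through no-primary and DAB-only runs, because hemoglobin also turns DAB brown.

Your injection is still worthwhile for showing gross leak against dyed shams and revealing where blood got in. Spend your counting time on the immunostained slides, skipping vessels and tiny absorption droplets, and record the percentage of tubules per zone with a brown lumen or diffusely brown cells.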